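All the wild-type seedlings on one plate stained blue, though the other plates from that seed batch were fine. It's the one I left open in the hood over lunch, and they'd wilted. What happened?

They almost certainly dried out in the hood. Plate-grown seedlings have a thin cuticle and are used to nearly saturated air, so moving air wilts them quickly. The resulting damage to the surface and underlying cells lets dye in, even in wild type. With the other plates staining normally, there's no reason to suspect the seed or the stain.

Discard the results from that plate, including any test lines on it, and use one that stayed closed. I wouldn't try rehydrating them, as they can perk up and still stain.

Next time, have the dye and rinse ready before lifting the lid, move seedlings straight into the stain, and close the plate between batches.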